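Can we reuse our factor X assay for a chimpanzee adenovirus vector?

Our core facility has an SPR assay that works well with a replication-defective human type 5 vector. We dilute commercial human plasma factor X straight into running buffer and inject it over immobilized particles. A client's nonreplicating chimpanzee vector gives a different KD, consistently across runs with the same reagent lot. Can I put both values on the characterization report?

A fitted KD comes from signal changes that the software attributes entirely to reversible binding. With plasma factor X, those changes may also reflect contaminating factor Xa, an active protease that upsets the assay for certain adenovirus types. Success with type 5 does not validate the lot for your client's capsid, and an artifact can repeat consistently.

Hold the report and remeasure both vectors with inhibited protein. Bring the thawed stock to 125 µM GGACK and give it half an hour on ice, which permanently blocks the Xa active site. Then dialyze it at 4°C into HEPES-buffered saline, pH 7.4, with 1 mM calcium chloride and 0.5 mM magnesium chloride. Determine the concentration again, taking an A280 of 1.16 over 1 cm as 17 µM. Verify inactivation with a chromogenic Xa substrate, and use a new chip. Size exclusion is a poor substitute because the two proteins barely separate.

Capsid cleavage is an unproven explanation, and the evidence is too thin to predict which way your values might move. A mock-treated aliquot on its own fresh surfaces will show whether Xa mattered.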